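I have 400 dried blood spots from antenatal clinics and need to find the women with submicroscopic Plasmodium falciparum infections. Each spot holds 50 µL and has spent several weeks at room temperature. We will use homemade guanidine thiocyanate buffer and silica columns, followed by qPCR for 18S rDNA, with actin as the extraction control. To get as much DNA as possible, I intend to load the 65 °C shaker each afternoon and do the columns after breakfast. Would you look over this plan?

Change the schedule so that lysis lasts one hour and purification follows immediately. Leaving spots hot in that buffer until morning can cut parasite recovery by tens of times, enough to miss the women you are looking for. Actin may actually improve, so it will not warn you.

Use 3 M guanidine thiocyanate with 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, at pH 6.0–6.5. Shake at 65 °C, then bind, wash and elute. Start only as many spots as you can finish that day, and leave the others dry.

Put a blank and a spot at about 2,000 parasites/mL in every batch. Expect an 18S Ct near 30 for that positive, but establish your own range. If it fails, treat the batch's negatives as unresolved.

This advice rests on cultured parasites in one laboratory, so validate it with known weak clinical positives. Test any variation against the one-hour procedure on at least three low-density spots in duplicate reactions, and let the parasite Ct decide.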